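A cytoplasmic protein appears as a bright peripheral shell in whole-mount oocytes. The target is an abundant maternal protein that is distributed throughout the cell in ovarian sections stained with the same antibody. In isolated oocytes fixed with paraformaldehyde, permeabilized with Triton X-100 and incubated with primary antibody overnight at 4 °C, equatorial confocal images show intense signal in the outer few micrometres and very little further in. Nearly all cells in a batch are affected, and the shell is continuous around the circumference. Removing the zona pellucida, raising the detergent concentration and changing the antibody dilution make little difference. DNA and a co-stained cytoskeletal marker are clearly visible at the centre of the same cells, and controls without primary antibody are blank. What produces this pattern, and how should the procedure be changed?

The shell is most likely an artefact of the overnight incubation. Many abundant maternal proteins, such as PADI6 and MATER, associate with cytoplasmic lattices and can form a false cortical ring when PFA-fixed oocytes sit for hours, even in plain buffer. Incompletely fixed protein probably drifts outwards. This resembles poor penetration, but detergent and dilution making little difference argues against that. Central DNA and cytoskeletal staining argue against optical attenuation, but do not show that your target stayed in place.

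Change the timing first. Fix fresh oocytes in 4% PFA for 30 minutes, permeabilize in 0.5% Triton for 30 minutes, and apply primary and secondary for one hour each at room temperature, all on the same day. Any overnight pause should come after the primary. Results vary between labs, so check by holding half the batch overnight in buffer before the same short stain. A cortex to interior ratio that rises with waiting confirms the artefact. If a long primary is unavoidable, 10% neutral buffered formalin partly preserves interior signal.

If promptly stained cells still show a shell, suspect epitope masking or antibody capture near the surface. Try methanol at −20 °C for 10 minutes, or labelled Fab fragments. If the sections had antigen retrieval, add a group of PFA-fixed oocytes heated in 10 mM citrate, pH 6, at about 90 °C for 10 minutes. Methanol and heat make oocytes sticky and fragile, so use glass dishes and add 0.1% PVA to the washes.

You can also section oocytes fixed and held in your usual way and stain the cut faces. Uniform signal without retrieval points to limited penetration, while a need for retrieval points to masking. A shell that survives both suggests the protein has moved, and a fluorescently tagged version would show whether this happens in live cells.

If whole mounts remain uneven, use sections for localization and quantification, and do not report the shell as subcortical enrichment.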